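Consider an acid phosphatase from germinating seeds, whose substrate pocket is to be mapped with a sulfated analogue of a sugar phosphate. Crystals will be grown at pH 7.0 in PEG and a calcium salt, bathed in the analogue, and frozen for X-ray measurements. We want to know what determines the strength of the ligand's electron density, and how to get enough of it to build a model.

A map averages over many enzyme molecules, so the density of an ordered ligand scales with the fraction of sites filled. For independent sites at equilibrium, Kd = [E][L]/[EL], and that fraction is

q = [L]/([L] + Kd),

where [L] is the free ligand concentration. Filling 90% of sites thus requires [L] = 9Kd. If Kd rises a hundredfold at that same concentration, q becomes 9/109, or about 8%. Solubility limits how far extra ligand can compensate.

Shifts of that size are known for inhibition of E. coli AppA by inositol hexakissulfate, going from glycine at pH 3.0 to acetate at pH 5.5. They are the likely explanation for its empty sites after soaking at higher pH. For the seed enzyme, this is grounds to check before trusting the growth solution.

To estimate Kd, assume competitive inhibition:

v = Vmax[S]/(Km(1 + [L]/Ki) + [S]).

Setting v to half its uninhibited value gives

Ki = IC50/(1 + [S]/Km).

We further assume that Ki in solution approximates Kd in the crystal. The procedure then follows.

1. Determine Km and IC50 at pH 7.0 and at a candidate acidic pH, with ionic strength matched and a fixed [S] for the inhibition curves. Run them with and without the calcium salt, which might reduce free ligand.
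2. Calculate Ki and q. Mother liquor will serve if inhibition in it is already strong.
3. Otherwise, maximize [L]/Ki with a fresh soak at the more inhibitory pH. Retain the PEG, buffer heavily, bring ligand near saturation and drop unneeded salt.
4. Carry the same pH, buffer and ligand into the cryoprotectant, since the equilibrium applies there too.
5. Test diffraction, trying shorter exposure or a staged pH shift if it declines.
6. Confirm the whole analogue in an omit map, because one tetrahedral peak may be just a free ion.

Among the conditions that preserve diffraction, choose the one with the highest predicted q.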